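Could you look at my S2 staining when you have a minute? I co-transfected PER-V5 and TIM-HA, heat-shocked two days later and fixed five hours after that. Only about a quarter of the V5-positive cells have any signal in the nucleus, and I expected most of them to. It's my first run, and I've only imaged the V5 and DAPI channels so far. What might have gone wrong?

Quite possibly nothing went wrong, and you just fixed early. PER and TIM sit in the cytoplasm of S2 cells for several hours, then enter the nucleus at different times in different cells, so a quarter at five hours is plausible. Next time, fix at four, six, eight and ten hours after heat shock.

First, image HA on your existing slides, if you stained for it, and rescore only the double-positive cells. PER stays mostly cytoplasmic without TIM, so cells lacking it drag your percentage down. If many lack HA, check the TIM prep on a gel and premix the plasmids 1:1.

If double-positive cells are still cytoplasmic at ten hours, check your induction (30 minutes in a 37°C water bath, then 25°C) and keep them dark, since light can destabilise TIM. If entry stays low, try co-transfecting full-length importin α1 beside an empty vector control. TIM needs it to carry PER in, and some S2 sublines seem to have too little.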